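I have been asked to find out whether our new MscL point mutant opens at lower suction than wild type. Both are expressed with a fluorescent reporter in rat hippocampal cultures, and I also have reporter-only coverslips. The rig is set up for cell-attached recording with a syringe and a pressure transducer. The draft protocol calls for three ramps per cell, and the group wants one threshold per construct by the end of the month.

An attached patch on a neuron can give two kinds of MscL response. Early ramps often evoke partial responses, which are bursts of small events. With repetition these often give way to full responses, which are larger, less noisy and close sharply on release. Partial thresholds can be almost identical between variants, probably because the cytoskeleton initially resists stretch. If I stop at three ramps, or trust the first and call the rest drift, I could nearly double a sensitive mutant's threshold and miss its effect.

So I need to keep cycling until each patch gives several full responses. I will try about ten cycles in pilots, since no optimum is known, then fix the ramp rate, rest interval and maximum count. Using matched 6–10 MΩ pipettes, I will ramp to about 150 mmHg, continue through flickers, release and allow recovery.

I will classify waveforms with construct and pressure hidden, rejecting sweeps that fail to return to baseline. Threshold is the measured pressure at the first evoked current or clear slope change. Each patch gets a separate mean for each class, and I will compare constructs on full responses, with cells as replicates. I will also report partial thresholds, cycles to conversion and the fraction that never convert. Those patches contribute no full threshold.

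For checks, reporter-only cells should give no comparable current under identical cycling, and full thresholds should level off when plotted against cycle number. Excised patches should open near the full threshold. If we need tension, I will estimate τ = γ + rP/2, with adhesion γ of 1.6–3.7 mN/m, tip radius r and suction P at 133 Pa per mmHg.

The evidence behind this is narrow, and the suction ceiling may compress partial thresholds, so those checks matter. If we later ask how undisturbed neurons respond, I should revisit the early sweeps.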